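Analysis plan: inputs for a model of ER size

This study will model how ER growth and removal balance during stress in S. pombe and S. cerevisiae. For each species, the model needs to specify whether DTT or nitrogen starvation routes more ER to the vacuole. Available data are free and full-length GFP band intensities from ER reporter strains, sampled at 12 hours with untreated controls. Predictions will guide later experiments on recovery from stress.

Band ratios will not set this input, because DTT can suppress vacuolar proteolysis and may thereby invert the apparent order.

For S. pombe, we will count ring-containing autophagosomes per cell in electron micrographs of fusion-defective fsc1Δ cultures, covering over 50 cells per condition at matched times.

For both species, we will measure background-corrected vacuolar/whole-cell fluorescence, minus untreated values. Delivery alone will determine the S. cerevisiae ranking, since its DTT-induced ER whorls enter vacuoles without autophagosomes. Because this ratio is unvalidated and pH-sensitive, electron microscopy will serve as a check.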